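Molecules tested without their usual company can look deceptively weak. I've been reading about nanobodies, small antibody fragments, some of which recognise a cell's receptor only when a drug occupies it. They can grip drug and receptor together, so a drug-free screen misses them.

Malaria antibodies show a related pattern. Getting white cells to swallow beads bearing the parasite's coat protein can take far more antibody than live parasites require. Perhaps the crowded natural coat supplies something that beads lack.

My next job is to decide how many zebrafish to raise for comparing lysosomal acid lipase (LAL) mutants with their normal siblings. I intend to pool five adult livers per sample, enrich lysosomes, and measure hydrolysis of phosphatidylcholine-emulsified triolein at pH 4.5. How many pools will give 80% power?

My droplets are also stripped-down imitations, so lost contacts could depress the signal. They resemble the beads, while negatively charged phospholipid, which LAL needs, resembles the omitted drug. The difference I'm budgeting for could shrink to nothing.

LAL performs badly on phosphatidylcholine alone, and knockout mouse liver fractions can equal wild type. In fish that's only a suspicion. I'll pilot 300 µM triolein with 45 µM phosphatidylcholine/phosphatidylinositol (3:1 molar) beside the plain emulsion, which favours other lipases, checking both with 20 µM of the LAL inhibitor Lalistat 2. From the charged emulsion's genotype difference Δ and standard deviation SD, I'll plan about 16(SD/Δ)² + 1 pools per group.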